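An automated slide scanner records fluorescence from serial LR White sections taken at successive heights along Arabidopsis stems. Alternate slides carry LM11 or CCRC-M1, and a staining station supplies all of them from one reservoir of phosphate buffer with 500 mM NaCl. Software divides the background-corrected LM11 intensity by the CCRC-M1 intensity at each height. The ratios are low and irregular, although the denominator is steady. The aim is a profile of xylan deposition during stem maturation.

Start with what produces the signal. In a simple model, background-corrected intensity is

S = E × f × g,

where E is accessible epitope, f is the fraction still carrying primary antibody after processing, and g combines secondary labeling and scanner response. The reported ratio is therefore

R = (E_LM / E_CCRC) × (f_LM / f_CCRC) × (g_LM / g_CCRC).

R tracks relative epitope levels only if the last two factors stay constant. Sharing a reservoir does not ensure this. At 500 mM NaCl, CCRC antibodies work well, but LM and JIM antibodies can bind inconsistently, probably through weakened glycan binding. Thus f_LM may fall or fluctuate alone, and division cannot cancel it. Scarce epitope, poor retention and a failed anti-rat secondary all lower the same product. Separating them requires changing salt while fixing everything else.

1. Make 10 mM potassium phosphate, pH 7.2, with 29.2 g/L NaCl (500 mM) for CCRC slides and 5.84 g/L (100 mM) for separate LM slides.
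2. Primary can detach in any later bath, so supply low salt for every LM wash and for the anti-rat diluent. Extending it to blocking and primary incubation is prudent.
3. To test the change, process replicate adjacent LM11 sections at both concentrations. Adjacency keeps E similar, while identical lots, dilutions, times and scan exposure control the other influences.
4. Add known positive tissue and no-primary controls to both conditions, because background may rise as salt falls.
5. If S recovers at 100 mM, salt was limiting, so relabel the series. If positive tissue stays faint in both, investigate the primary and secondary. If only the specimen stays faint at 100 mM, E is small, possibly through masking or substitution of xylan.
6. Use one reported buffer per antibody at every height.

The model does not predict the size of the effect. Its practical basis is a single laboratory's experience, the mechanism is untested, and 100 mM is not an established optimum.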